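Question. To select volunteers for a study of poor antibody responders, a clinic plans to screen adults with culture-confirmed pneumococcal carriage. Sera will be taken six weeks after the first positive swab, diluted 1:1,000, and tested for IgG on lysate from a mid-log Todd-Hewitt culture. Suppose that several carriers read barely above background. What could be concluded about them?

Model answer. A negative is being judged with bacteria grown under conditions unlike those in the host. Growth conditions alter which proteins are made, so a low reading may mean either that antibodies are lacking or that their targets are.

These volunteers carry pneumococci as aggregates and biofilms, whose antigens are probably underrepresented in broth. We could conclude only that their sera bind this lysate weakly. Calling them poor responders might fill the study with people who respond normally.

Carriage antibodies react more strongly with biofilm lysate, provided that it comes from a good biofilm former. Verify the strain with crystal violet, and lyse its washed 24-hour biofilm and its mid-log cells identically. Coat each at 2 µg/mL, titrate all the sera on both, and classify nobody as a poor responder on the broth reading alone.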